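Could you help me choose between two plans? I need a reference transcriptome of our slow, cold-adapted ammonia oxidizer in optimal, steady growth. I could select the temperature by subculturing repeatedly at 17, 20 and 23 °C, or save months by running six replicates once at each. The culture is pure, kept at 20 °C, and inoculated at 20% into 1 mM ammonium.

Many would worry about other organisms contributing RNA, but your culture is pure.

The choice turns on using a brief response to represent a permanent state. Strain that builds over generations is hardly visible in the first two or three, and extra replicates only measure that early period more precisely.

Your single round gives about 2.3 doublings. It might favour 23 °C, and your reference would then describe cells on their way into decline. An organism like yours can start fastest where it cannot persist, and keep slowing beyond passage two, probably from mounting heat damage. How widespread this is remains unknown.

Take the first plan. Run triplicates for at least three passages, transferring 20% at 600–700 µM nitrite. Rule out any temperature whose rate or final nitrite keeps sinking relative to 20 °C, and extend the series if you can't tell. Harvest RNA at the fastest temperature that gives a steady rate.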